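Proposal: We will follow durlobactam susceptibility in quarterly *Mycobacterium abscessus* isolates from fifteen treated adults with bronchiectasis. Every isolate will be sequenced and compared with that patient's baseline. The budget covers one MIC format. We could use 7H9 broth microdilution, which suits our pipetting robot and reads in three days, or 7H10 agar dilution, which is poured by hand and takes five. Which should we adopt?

Review: Strain replacement is the familiar objection to serial sampling, but sequencing every isolate will expose it.

The paragraph weighs two methods by convenience, as though they measured the same thing. Methods that grow cells differently can agree well on an ordinary strain and still disagree widely on an altered one. Agreement on a control then gives no assurance about the very changes that monitoring is meant to catch.

Your two formats give similar durlobactam MICs for susceptible cells, but broth can read far too low for resistant ones. The robot could produce a tidy, level series for a patient whose isolates had changed substantially. Why the formats diverge is unknown. The evidence comes from one laboratory background, and partly from mutants found on agar, so I can't say how often this would happen in your cohort.

Choose agar. Acquired resistance, particularly through loss of PonA1, can multiply the agar MIC by more than sixteen while the broth MIC holds still or doubles, so a level broth series would not demonstrate stable susceptibility. Pour 48-well plates with twofold dilutions from 1 to at least 128 mg/L and drug-free wells. Spot 15 µL at an OD600 of 0.05, always including the patient's baseline and a susceptible reference. Fix your rules for haze and single colonies beforehand, and read after five days at 37 °C. Define reduced susceptibility as a rise of at least fourfold over baseline, confirmed in an independent run.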